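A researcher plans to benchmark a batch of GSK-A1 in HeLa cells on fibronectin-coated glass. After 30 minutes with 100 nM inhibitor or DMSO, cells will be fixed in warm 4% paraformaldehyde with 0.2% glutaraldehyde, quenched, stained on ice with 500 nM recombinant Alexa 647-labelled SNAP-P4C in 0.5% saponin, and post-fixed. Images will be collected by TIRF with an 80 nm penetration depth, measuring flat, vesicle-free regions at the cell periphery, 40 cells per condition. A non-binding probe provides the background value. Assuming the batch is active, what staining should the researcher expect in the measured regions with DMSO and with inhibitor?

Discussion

Start with what the probe reports. P4C is the PI4P-binding domain of the Legionella protein SidC, and GSK-A1 inhibits PI4KIIIα, the kinase supplying most plasma membrane PI4P. That pool is continually consumed, including by transfer to the endoplasmic reticulum for dephosphorylation. A dose of 100 nM is well above the inhibitor's low nanomolar potency, and 30 minutes allows substantial turnover, so the starting prediction is a large decrease.

Next, consider whether other PI4P could conceal it. The Golgi and endosomes retain pools made by other kinases, and a thin HeLa cell edge can bring organelles close to the glass. The 80 nm depth is a decay length, so bright objects somewhat deeper can still contribute. However, the Golgi is mainly perinuclear, and choosing flat, vesicle-free regions excludes the visible endosomes. Plasma membrane PI(4,5)P2 can persist during treatment, but P4C discriminates well against it.

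The third step is to ask whether the membrane survives staining. Aldehydes do not directly fix most inositol lipids, and saponin disrupts cholesterol-rich membranes, so unsuitable processing could erase even the control signal. Here glutaraldehyde stabilises the surrounding protein network, staining on ice limits extraction, and post-fixation retains the bound probe. These conditions favour plasma membrane preservation. Because the probe is added after fixation, it also cannot shield PI4P from turnover during treatment.

Finally, the charged dye or SNAP tag could stick to fixed protein or the fibronectin coating, and glutaraldehyde can add fluorescence. Quenching and far-red detection keep the latter small, while the non-binding probe estimates the sticking. Neither should differ appreciably between treatments.

The researcher should therefore expect clear, fairly even or finely speckled staining across the measured regions with DMSO, and a strong reduction towards the non-binding background with GSK-A1. Some residual signal, or bright vesicles elsewhere, is compatible with an active batch. This outcome is very likely, and 40 cells per condition should readily reveal it without changing the protocol.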